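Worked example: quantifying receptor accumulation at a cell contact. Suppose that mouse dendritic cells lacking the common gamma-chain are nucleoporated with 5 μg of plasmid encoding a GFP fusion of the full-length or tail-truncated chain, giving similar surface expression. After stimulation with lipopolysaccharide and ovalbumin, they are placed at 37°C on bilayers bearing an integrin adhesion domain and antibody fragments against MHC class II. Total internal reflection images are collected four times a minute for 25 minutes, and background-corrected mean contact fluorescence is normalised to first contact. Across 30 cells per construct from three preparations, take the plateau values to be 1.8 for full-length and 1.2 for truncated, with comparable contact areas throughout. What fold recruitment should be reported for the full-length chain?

The truncated construct also brightens, to 1.2 times its starting value. A rise of that kind could occur without specific recruitment, since a settling cell brings more fluorescent material into the evanescent field, and the GFP tag might itself affect where a protein gathers.

For either effect to explain the full-length result, however, it would have to act much more strongly on that construct. Both carry the same tag, are expressed at similar surface levels and form comparable contact areas throughout. Tag and spreading effects should therefore be shared, and they can account for a rise to about 1.2 at most. Even that modest increase may include real recruitment that does not need the tail, so it should not be treated as a pure blank.

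Report 1.8-fold recruitment of the full-length chain relative to first contact, alongside 1.2-fold for the truncated chain, with variation calculated across the three preparations. The full-length response is 1.8/1.2, or 1.5 times the truncated response, supporting a role for the cytoplasmic tail in accumulation.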